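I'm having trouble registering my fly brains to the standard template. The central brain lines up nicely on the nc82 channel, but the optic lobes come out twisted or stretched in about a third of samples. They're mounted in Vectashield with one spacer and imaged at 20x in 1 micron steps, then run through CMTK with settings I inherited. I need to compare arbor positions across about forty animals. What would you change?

I'd register the central brain and each optic lobe separately. The lobes swing and twist on their narrow attachments during dissection and mounting, so one affine fit often leaves them too far out for the warp to recover. Crop or mask the same regions in sample and template, run a rigid then affine fit for each lobe, and warp only once that looks right. If your arbors are all central, just mask the lobes out.

To find the cause, inspect a few failures in the raw stack and after the affine step. Intact but displaced lobes should be rescued by separate registration, with a few manual landmarks in BigWarp for stubborn ones. Flattened lobes point to compression, so use about 200 microns of spacer and mount every brain the same way up. If the affine looks good and the warp ruins it, coarsen the grid or raise the Jacobian constraint weight. Check also that the lobes aren't clipped or dim at depth, and that the voxel sizes are correct. Your 1 micron steps are fine.

Try this on five bad and five good brains, then apply one pipeline to all forty. Judge it by nc82 landmarks, blind to the arbor channel, since their scatter sets the smallest shift you can trust. Exclude torn lobes, and if residual distortion remains, measure arbors relative to each animal's own neuropil boundaries.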